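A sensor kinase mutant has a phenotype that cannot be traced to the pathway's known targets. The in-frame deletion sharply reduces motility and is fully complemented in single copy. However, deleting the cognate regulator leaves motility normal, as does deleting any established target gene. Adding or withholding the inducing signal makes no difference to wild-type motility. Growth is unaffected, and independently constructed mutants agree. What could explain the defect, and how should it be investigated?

My best bet is that the cognate regulator becomes overactive without its kinase. Many sensor kinases are also phosphatases, so deleting one can let phosphate from acetyl phosphate or another kinase accumulate on the regulator, which then represses motility through genes outside its known regulon. Deleting the regulator or its targets would be harmless, and the normal signal may never activate it enough to affect motility.

The quickest test is a kinase and regulator double deletion. Compare it with wild type and both single mutants on the same soft agar plates, using three independent cultures. If motility returns, add back either the normal regulator or one with its phosphoaccepting aspartate changed to alanine. Only the normal copy should restore the defect. Keep both at native expression, since overexpression can bypass phosphorylation. Confirm with a Phos-tag gel, keeping samples cold and unboiled because phosphoaspartate is labile. Deleting pta and ackA together then tests acetyl phosphate as the donor, although this needs its own motility control.

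If the double mutant stays defective, the kinase probably phosphorylates a different regulator or, less likely, binds a motility or cyclic di-GMP protein. Complement with a kinase lacking its conserved histidine, checking that the protein is stable. Rescue suggests binding or residual phosphatase activity, which you can pursue by pull-down. Failure favours phosphotransfer, which you can test against purified regulators.

Either way, look at the cells. Assuming they swim, missing flagella suggest an expression or assembly defect, while normal swimming with poor spreading suggests chemotaxis. RNA-seq of the four strains should expose any transcriptional link. As a fallback, incubate the kinase mutant longer on soft agar and sequence independent motile flares, since suppressors often identify the missing partner.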